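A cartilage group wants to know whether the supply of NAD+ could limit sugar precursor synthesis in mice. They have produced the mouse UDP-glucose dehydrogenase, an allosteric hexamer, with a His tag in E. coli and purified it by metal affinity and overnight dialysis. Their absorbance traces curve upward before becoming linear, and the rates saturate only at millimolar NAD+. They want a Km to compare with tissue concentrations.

Start from the human counterpart, which captures bacterial UDP-4-keto-xylose and keeps it through dialysis and gel filtration. Occupied hexamers start inactive, hence a lag. Substrates must outcompete the inhibitor, hence an inflated Km. Removal must therefore precede fitting.

Evidence for other species is preliminary, so test occupancy first. Boil and spin concentrated, imidazole-free protein. For a 1 cm path, released nucleotide (M) = supernatant A262/9,820. If nucleotide appears and the enzyme tolerates pH 9.2, wash it on the affinity column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2. Then confirm that nucleotide and lag have disappeared.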